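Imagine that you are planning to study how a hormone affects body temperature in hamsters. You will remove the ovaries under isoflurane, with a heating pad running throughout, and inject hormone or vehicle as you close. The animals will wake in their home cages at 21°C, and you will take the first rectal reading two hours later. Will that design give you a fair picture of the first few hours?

It may not. Rats warmed throughout isoflurane surgery can drop 2–3°C within roughly an hour of waking in a room like this, even with vehicle alone. We know that from hypertensive rats, so in hamsters it is a risk you need to check. By two hours, the lowest point could have passed unseen in both groups. Give each hamster its own cage, half over a 37°C mat, for six hours. Then measure core temperature at waking and at 20, 45, 60, 90 and 120 minutes, and adjust the warming if the controls cool.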